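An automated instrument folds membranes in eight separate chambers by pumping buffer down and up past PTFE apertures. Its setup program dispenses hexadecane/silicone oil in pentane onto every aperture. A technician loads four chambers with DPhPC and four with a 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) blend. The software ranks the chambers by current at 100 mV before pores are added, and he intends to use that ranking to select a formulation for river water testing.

Question 1: What would a quick verdict get wrong?

It could blame the formulation for leakage caused by an unsuitable oil. This hybrid reportedly leaks with silicone oil but seals with hexadecane alone.

Question 2: Why doesn't identical dispensing make the ranking fair?

DPhPC seals with either pretreatment, so only the hybrid is handicapped.

Question 3: What should he change?

He should use silicone-free chambers, films and dispensing lines, apply 4% v/v hexadecane in pentane throughout, and rank again. Since the evidence is qualitative, he should also compare both oils on several membranes of each formulation.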